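What else might your marker be marking? Among immune cells from the resting mouse abdominal cavity, CD115 is commonly used to recognise macrophages. Apparent dendritic cells bear it too, so a tally based on it contains too many macrophages.

In rat spleen, a CD4 stain intended for T cells also catches most marginal zone B cells, although their mouse counterparts lack it. Each rule fails on a population that its authors had not allowed for.

**Exercise**

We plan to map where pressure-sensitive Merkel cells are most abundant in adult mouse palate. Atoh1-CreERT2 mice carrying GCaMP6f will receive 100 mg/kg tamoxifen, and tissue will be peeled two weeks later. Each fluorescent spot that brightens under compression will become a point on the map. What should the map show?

**Solution**

Identity rests on one label imported from skin, and imported labels can sweep in additional cell types. The driver stands where CD115 and CD4 stood, with other epithelial cells swelling the tally. Expect false points, and possibly false hotspots.

Specifically, Atoh1-CreERT2 can label mostly non-Merkel cells here, and compression activates them too. It may also miss about two-thirds of Merkel cells, although that estimate is tentative. The map would show only responsive labelled epithelium.

Build it with VGLUT3-Cre, which reaches about nine in ten palatal Merkel cells. In each region, stain for GFP and keratin 8, and confirm that double-positive cells make up nearly all GFP-positive cells. Plot only individual cell bodies 9–12 µm wide.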